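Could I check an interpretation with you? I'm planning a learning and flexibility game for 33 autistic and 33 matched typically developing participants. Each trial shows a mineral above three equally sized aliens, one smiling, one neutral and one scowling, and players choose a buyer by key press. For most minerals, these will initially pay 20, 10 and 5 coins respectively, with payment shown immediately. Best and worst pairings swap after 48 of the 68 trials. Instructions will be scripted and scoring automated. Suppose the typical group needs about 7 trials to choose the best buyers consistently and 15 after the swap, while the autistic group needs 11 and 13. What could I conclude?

Let's line up faces and payments. We start with smiling paying most and scowling least, then reverse them. Anyone who expects a smiling buyer to be generous gets a head start before the swap and a handicap afterwards.

Would that preference cancel between groups? Idiosyncratic favourites largely would, but this one is aligned with reward, and autistic and typical participants may well weight facial expressions differently. How much would we need? A stronger smile preference saving the typical group four trials initially and costing two later reproduces everything, with identical learning ability. That is quite plausible. Subtracting the phases makes matters worse, because the advantage and handicap add together in our reversal costs of eight versus two.

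We also have only 20 trials after the swap, so averages of 13 and 15 may conceal people who never reach criterion.

So we cannot conclude that autistic participants learn more slowly or are more flexible. Different reliance on expressions explains both results at once. We should use neutral, distinguishable aliens with counterbalanced payments, or fully counterbalance expression against payment if faces matter to the question. We should also measure choices before any feedback and lengthen the reversal phase.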